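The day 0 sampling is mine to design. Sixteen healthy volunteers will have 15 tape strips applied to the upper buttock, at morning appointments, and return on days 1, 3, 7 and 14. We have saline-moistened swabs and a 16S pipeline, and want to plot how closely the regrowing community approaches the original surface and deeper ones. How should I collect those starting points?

It would be convenient to let the injury decide how deep I sample. But a depth chosen to disrupt something isn't necessarily one at which it can still be observed. If I remove nearly all of a population and then survey the remainder, I mostly survey my own equipment.

In skin, bacterial numbers drop as the outer layers come off. At this site, qPCR can find nothing by about 15 strips. A swab of the new wound would probably give either no library or a contaminant one, and my plot would understate the return towards the deep community.

I'll therefore use two depths, about 10 strips for the deep baseline and 15 for the wound. Those counts haven't held uniformly in other hands, so a pilot comes first, with 16S qPCR at 0, 5, 10 and 15 strips. The deepest level that repeatedly clears the blanks will be my reference.

One buttock gets three patches of about 2 cm², provisionally intact, 5 strips and 10 strips. I'll swab each once, with about 50 firm strokes, and process air-exposed swabs alongside. Keeping them apart guards against one swab depleting or mixing the next layer. The other buttock gets four 15-strip patches, each left unsampled until its own visit.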